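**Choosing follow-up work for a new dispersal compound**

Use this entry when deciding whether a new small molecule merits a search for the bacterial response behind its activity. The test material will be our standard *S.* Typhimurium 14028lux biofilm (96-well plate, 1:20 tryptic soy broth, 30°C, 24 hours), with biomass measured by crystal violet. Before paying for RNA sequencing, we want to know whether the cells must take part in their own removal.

1. **Establish arrest first, expecting to need about 6% (w/v) sodium azide for 2 hours.** Preservative levels leave these biofilms active and can make a compound look independent of metabolism. Follow luminescence, the metabolic proxy, at 15-minute intervals in 0.5–10% azide and untreated wells. Azide is acutely toxic, so never acidify it or pour it away.
2. **Pretreat with the least dose and time giving full suppression.** Because weaker doses are unproven against dispersal, they must also reversibly block a compound known to depend on active cells.
3. **Apply compound or vehicle with azide maintained, and separately after its removal.** Returning dispersal demonstrates reversibility, though recovery may be partial.
4. **Stain after 2 and 4 hours, normalizing to matched vehicle.** Within this window, 6% azide holds the signal down without reducing biomass.
5. **Include viable counts, and equimolar sodium chloride in both assays.** Counts check survival. The salt, 5.4% for 6% azide, tests whether salinity contributes to effects that are probably respiratory.
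6. **Choose the follow-up.** If salt matches azide, retest using low-salt arrest. If azide alone reversibly blocks the molecule, proceed to sequencing.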